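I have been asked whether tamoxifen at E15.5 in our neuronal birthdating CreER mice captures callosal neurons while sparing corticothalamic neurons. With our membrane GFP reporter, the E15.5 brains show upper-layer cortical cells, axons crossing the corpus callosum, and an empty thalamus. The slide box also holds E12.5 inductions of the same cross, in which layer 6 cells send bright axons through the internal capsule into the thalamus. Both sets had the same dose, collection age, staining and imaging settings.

The usual reading is that an empty target means its input neurons were not tagged. That goes wrong when the reporter cannot display those neurons, because the target then stays dark in every animal whatever the driver does. Here, though, the E12.5 brains show this very reporter filling corticothalamic cells all the way into the thalamus, at the same collection age and under the same imaging conditions. It works in exactly the cells I want to exclude. I can read the E15.5 slides in the ordinary way, without breeding in another reporter.

I will start by choosing matched section levels through the cortex, internal capsule and thalamus for every animal. The E12.5 slides tell me which thalamic nuclei to inspect and what a positive field looks like.

Next I will mark the cortical layers using the counterstain and count labeled cell bodies in each. For each mouse, I will calculate density as labeled cells divided by layer length, and composition as the count in that layer divided by all labeled cortical cells.

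Then I will follow the axons. In the E15.5 brains I will trace fibers from the labeled upper layers into the white matter and across the midline. Since both hemispheres contain labeled neurons, the crossing fibers are my evidence for a callosal projection. I will score the internal capsule and thalamus in each animal against background, using the same threshold for both induction times.

Finally, I will put the two induction times side by side in the figure with identical display settings. If the full scoring matches what I have seen so far, I will write that E15.5 induction tags upper-layer neurons, including callosal neurons, with no detectable corticothalamic contribution, whereas E12.5 induction labels the corticothalamic pathway clearly. The slides already in the box are enough to answer the question.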